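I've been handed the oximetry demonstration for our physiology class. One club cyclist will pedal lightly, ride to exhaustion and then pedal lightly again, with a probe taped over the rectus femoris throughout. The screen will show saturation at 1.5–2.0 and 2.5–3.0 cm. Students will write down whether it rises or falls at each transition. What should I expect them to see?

The two traces come through the same overlying tissue, so I shouldn't count them as independent witnesses. Anything that distorts one may distort the other equally. Here that would be fat, which lies within both sampled volumes and changes less than muscle. It probably shrinks both responses, even in a lean rider.

That would mislead me if I needed the true size of the fall, or wanted to compare riders. But the students are recording only its direction, at one site in one person. Mixing a strongly changing signal with a steadier one makes the change smaller without turning it round.

I expect both traces to drop towards exhaustion and climb during recovery. I'll run the demonstration as planned and put "falls, then rises" on the answer sheet.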